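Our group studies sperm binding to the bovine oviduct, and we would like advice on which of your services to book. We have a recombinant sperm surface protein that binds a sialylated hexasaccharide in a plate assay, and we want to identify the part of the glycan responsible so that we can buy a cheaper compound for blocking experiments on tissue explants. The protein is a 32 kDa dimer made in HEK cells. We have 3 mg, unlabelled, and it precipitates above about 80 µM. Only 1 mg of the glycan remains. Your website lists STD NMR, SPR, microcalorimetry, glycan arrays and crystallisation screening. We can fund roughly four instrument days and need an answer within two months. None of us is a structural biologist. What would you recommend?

I'd book two days of STD NMR, with data interpretation, and hold the other two for follow-up. STD shows which parts of a glycan lie closest to the protein, needs no labelling and works well below your solubility limit. Pair it with competition in your own plate assay, which tests whether a smaller compound actually blocks. Even if only sialic acid gives signals, the next sugar may be needed, because STD can miss contacts through hydroxyls or unresolved protons.

A typical sample is 180 µL of 20 µM dimer with 1 mM glycan, using about 0.12 mg of protein and 0.25 mg of glycan. We would record the glycan alone first, as a control and to assign its signals, then add protein. Send 1 mg of protein and half your glycan, with its structure and your buffer recipe. Avoid glycerol and sugar stabilisers, and tell us if binding needs calcium.

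Meanwhile, buy 3′-sialyllactose, 6′-sialyllactose, lactose and 2-O-methyl-α-Neu5Ac (sialic acid locked in the form found in glycans), plus the matching Lewis fragment if your glycan is fucosylated. Try them as competitors at roughly 0.01 to 10 mM, neutralising the sialic acid first because low pH can mimic inhibition. Send us both sialyllactoses and the methyl compound for STD too. If all three bind, sialic acid suffices, though it may block less strongly. If only one sialyllactose binds, choose a blocker that keeps the galactose and that linkage.

Aim to finish this and the first NMR session within three weeks, then use day three to check that the best candidate displaces the hexasaccharide. That leaves a month for explants, with an inactive sugar as a control and a check on sperm motility.

Overlapping signals may limit the map, and very tight binding can give no STD at all. In either case, I'd spend the remaining days on SPR, comparing the fragments with little material. A glycan array is the better choice if none of the cheap compounds competes and you need new candidates. I'd skip calorimetry, which could exhaust your glycan, and crystallisation, which is unlikely to deliver in two months.

If a sugar blocks on plates but poorly on explants, try a multivalent polymer version before abandoning it, since sperm attach through many contacts at once.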